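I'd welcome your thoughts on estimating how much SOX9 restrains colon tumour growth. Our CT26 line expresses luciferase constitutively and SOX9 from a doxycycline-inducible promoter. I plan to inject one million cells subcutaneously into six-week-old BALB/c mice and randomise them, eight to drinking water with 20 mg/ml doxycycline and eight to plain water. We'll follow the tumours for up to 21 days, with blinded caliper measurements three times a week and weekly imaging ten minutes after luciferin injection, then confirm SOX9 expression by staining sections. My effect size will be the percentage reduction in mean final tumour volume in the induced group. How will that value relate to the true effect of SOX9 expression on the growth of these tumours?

I see two differences between these groups: SOX9 induction and doxycycline exposure. At the usual 0.2–2 mg/ml, I'd expect the drug's own effect to be fairly modest, but 20 mg/ml is ten times the top of that range. A 20 g mouse drinking roughly 3 ml daily would nominally receive 3 g/kg.

More likely, the mice will avoid such bitter water, become dehydrated, eat less and lose weight. That alone can substantially slow tumour growth and may force early euthanasia. Whatever they do drink can also inhibit mitochondrial translation and matrix metalloproteinases, and disturb gut flora. Together, these effects could plausibly rival that of SOX9.

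Would the planned checks separate them? Staining confirms induction, while calipers and imaging would both register a smaller tumour whatever the cause. I also wonder about leaky SOX9 expression in controls, which would shrink the difference, but a reasonably tight promoter should make that minor beside this dose.

I therefore expect the percentage reduction to overstate SOX9's restraint of growth, possibly showing suppression even if SOX9 does nothing, and these two groups cannot tell me by how much. I'd first check whether 20 mg/ml is a stock concentration or a typo, then pilot the lowest inducing dose, around 0.2–2 mg/ml, with matched sweetener and monitoring of weight and water intake. I'd also add empty-vector CT26 tumours with and without doxycycline, and estimate SOX9's effect by dividing the treated-to-untreated volume ratio in the SOX9 line by that in the control line.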